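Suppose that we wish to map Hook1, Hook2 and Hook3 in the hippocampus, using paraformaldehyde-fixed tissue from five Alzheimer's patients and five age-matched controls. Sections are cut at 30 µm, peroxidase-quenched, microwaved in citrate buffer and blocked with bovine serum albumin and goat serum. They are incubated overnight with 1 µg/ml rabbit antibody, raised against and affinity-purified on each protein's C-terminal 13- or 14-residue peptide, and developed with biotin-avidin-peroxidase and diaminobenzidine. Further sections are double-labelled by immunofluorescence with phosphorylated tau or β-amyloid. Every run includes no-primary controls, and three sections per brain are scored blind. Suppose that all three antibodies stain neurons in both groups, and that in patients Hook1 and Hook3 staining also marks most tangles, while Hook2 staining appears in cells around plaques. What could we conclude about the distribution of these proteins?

The first thing I would weigh is that patient sections contain dense aggregates that controls largely lack, so any tendency of the antibodies to bind tau or β-amyloid would not cancel between groups. Your no-primary controls cannot test that, and double labelling would look the same either way.

To explain your result, though, that binding would have to be quite selective. General stickiness of rabbit IgG should give similar lesion staining with all three antibodies, since they are prepared alike and used at the same low concentration. Instead, Hook2 does not share the tangle pattern, and it marks cells around plaques, whereas binding to amyloid should mark the deposits themselves. The tangle staining would require two separately purified antibodies each to cross-react with a tangle component, or one shared cross-reactivity. That is possible but less likely than Hook being present.

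A narrower concern is that the Hook1 and Hook3 antibodies might recognise each other's targets. This would need substantial similarity within those short peptides, which a sequence alignment and a blot of the recombinant proteins would readily check.

You can reasonably conclude that all three proteins are present in hippocampal neurons, that Hook1 and Hook3 associate with most tangles in Alzheimer's disease, and that Hook2 occurs in plaque-associated cells. Report this as immunoreactivity, with an antibody to a second epitope as the strongest confirmation. The cells around plaques are probably glia, but need GFAP or Iba1 labelling to identify them. The staining does not establish direct binding to tau or a change in total abundance.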